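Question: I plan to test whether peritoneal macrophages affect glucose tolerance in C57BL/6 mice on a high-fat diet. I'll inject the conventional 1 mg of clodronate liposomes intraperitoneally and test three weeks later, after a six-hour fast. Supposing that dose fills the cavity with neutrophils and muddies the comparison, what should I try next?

Best answer: Inflammation aside, your depleting agent can travel to another organ that controls your readout, and whatever it does there gets mixed into the answer. Similarly, bafilomycin, meant to stop lysosomal digestion, probably also stalls proteins leaving the Golgi, obscuring where they normally go. Your liposomes drain to the liver, so a hepatic change in either direction could pass for a cavity effect.

Try 0.0625 mg: 12.5 µl of 5 mg/ml stock, made up to 250 µl with PBS. That can remove cavity residents without overt neutrophilia, but still expect to lose most Kupffer cells, and perhaps some omental macrophages. TIM4-negative newcomers then restore liver counts. Check lavage, liver and omentum at 24 hours and at testing, recording TIM4-positive fractions as well as totals. Credit cavity macrophages only if returning them reverses the effect.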